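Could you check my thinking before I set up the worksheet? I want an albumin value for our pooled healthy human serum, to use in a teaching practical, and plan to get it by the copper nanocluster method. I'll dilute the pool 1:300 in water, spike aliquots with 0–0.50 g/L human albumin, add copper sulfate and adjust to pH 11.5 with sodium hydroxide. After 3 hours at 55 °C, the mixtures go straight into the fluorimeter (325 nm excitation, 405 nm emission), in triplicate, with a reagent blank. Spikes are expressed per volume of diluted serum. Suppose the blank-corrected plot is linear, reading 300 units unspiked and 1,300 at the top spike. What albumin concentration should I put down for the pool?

The albumin is first diluted to roughly 0.15 g/L, where it stays soluble and losses to tube walls are minor. Alkali and heat then unfold it, allowing it to reduce copper and hold the resulting clusters. Native and spiked albumin undergo this together, and nothing is filtered or discarded, so incomplete conversion or quenching affects both alike and cancels in standard addition.

Signal from something other than albumin would not cancel, and the reagent blank would miss it. Small serum fluorophores are diluted 300-fold, and tryptophan is barely excited at 325 nm, so native fluorescence should be slight. Globulins could also template clusters. At roughly 0.09 g/L, they would need about a sixth of albumin's response per gram to supply a tenth of the signal. Albumin's abundance, strong copper binding and high cysteine content favour it as the main template, so a modest upward bias is possible, but is unlikely to matter for a teaching value.

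The slope is (1,300 − 300)/0.50 = 2,000 units per g/L, giving 300/2,000 = 0.15 g/L in the diluted serum. Spikes are expressed on that same basis, so only the 300-fold dilution needs correcting. The worksheet value is 45 g/L (4.5 g/dL), within the usual healthy range.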